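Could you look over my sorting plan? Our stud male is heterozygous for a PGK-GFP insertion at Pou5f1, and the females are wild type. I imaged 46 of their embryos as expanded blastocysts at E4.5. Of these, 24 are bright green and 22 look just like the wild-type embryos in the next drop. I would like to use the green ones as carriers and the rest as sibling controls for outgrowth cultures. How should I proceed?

A hasty verdict that your dark pool is full of hidden carriers would cost you good controls. That problem arises when embryos are scored before or around reporter onset, which for a PGK knock-in can follow strong zygotic transcription of the host gene. A dark morula from a Sox2 reporter cross, for example, could easily be a carrier.

You imaged at E4.5, about two days after the 8-cell onset expected at Pou5f1. The ordinary reading applies, so go ahead and sort by colour.

The expected positive fraction is transmission multiplied by the fraction of carriers detectable, here about 0.5 × 1. That predicts 23 of 46, which agrees well with your count.

Move the 24 green embryos into individually labelled wells as carriers, and plate the 22 dark ones as controls. Keep medium, handling and light exposure the same for both groups, and save each embryo's image with its well number. You can confirm genotypes by routine PCR when you harvest the outgrowths. There is no reason to delay plating.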